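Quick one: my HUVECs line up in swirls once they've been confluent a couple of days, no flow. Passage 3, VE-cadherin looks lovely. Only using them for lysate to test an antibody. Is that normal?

Yes, that's normal. HUVECs often elongate and line up with their neighbors once they've been packed together for a few days, which produces swirls without any flow. At passage 3 with good junctional VE-cadherin, I'd go ahead and lyse them.

Rinse twice with cold PBS to remove serum proteins, then scrape on ice into RIPA with protease inhibitors, using about 100 to 150 µL per well of a six-well plate. Add phosphatase inhibitors if it's a phospho-antibody. Spin out the debris, load 10 to 20 µg per lane, and freeze the rest in aliquots so you can compare antibody dilutions on the same lysate.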